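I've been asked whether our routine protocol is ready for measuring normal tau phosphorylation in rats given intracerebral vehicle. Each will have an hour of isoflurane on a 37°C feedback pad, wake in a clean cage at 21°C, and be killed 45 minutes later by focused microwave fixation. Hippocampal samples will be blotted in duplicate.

Phosphate loss after death is the obvious worry, but microwave fixation stops the enzymes almost at once.

What bothers me is the gap between the end of control and the collection of tissue. A variable held steady by a machine stays steady afterwards only if the animal can take over. After anesthesia it probably can't yet, however alert it looks.

Here that variable is temperature, and cooling increases tau phosphorylation. I could report an inflated value as normal, and the samples might agree nicely because every rat was cold.

So the plan isn't ready. Even vehicle-treated rats kept at 37°C during surgery can sink to around 34.5°C after 45 minutes in a 21°C cage, despite clearing isoflurane quickly. That is exactly our collection time. I'll set the cages half over 37°C mats from waking until collection. First I'll pilot this with implanted loggers reading every five minutes, recording the air temperature beside the cages. Each trace should stay above 36°C, and if it doesn't, I'll improve the warming before we collect tissue.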